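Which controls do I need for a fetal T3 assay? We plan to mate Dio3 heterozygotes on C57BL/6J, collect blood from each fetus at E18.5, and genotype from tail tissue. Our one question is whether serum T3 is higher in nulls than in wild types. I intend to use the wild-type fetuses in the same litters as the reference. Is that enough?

Yes, that design answers your question.

There is a situation in which it would fall short. Around E14.5, fetuses of every genotype in this cross are lighter than fetuses of two wild-type parents, and some of the wild types have palate or heart defects. Anyone asking whether those fetuses are developing normally needs concurrent, matched wild-type × wild-type matings, because siblings can match one another while all being abnormal.

You are asking only about serum T3 at E18.5. The rise in nulls at that age is evident against their littermates as well as against fetuses of wild-type parents. Whatever lies behind the changes shared across the litter, it doesn't conceal this difference, so extra matings would cost animals without changing your answer.

Collect at a consistent time of day, run the samples blind to genotype, and keep siblings in the same assay batch. Sample several pregnancies and include litter as a blocking factor when you compare nulls with wild types. Go ahead with your littermate controls.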